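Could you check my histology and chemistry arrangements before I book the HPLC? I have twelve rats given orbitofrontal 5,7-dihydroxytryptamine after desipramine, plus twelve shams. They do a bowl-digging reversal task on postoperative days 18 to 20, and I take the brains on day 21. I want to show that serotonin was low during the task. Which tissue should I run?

The natural first choice is tissue from the tested rats, and that is right here. Separate verification animals become necessary when testing lasts months, because orbitofrontal serotonin can return to normal by about three months after local infusion. Your day 21 collection follows testing by one day, so it captures the relevant state. Run lesion and sham orbitofrontal samples together and compare raw serotonin concentrations, expecting very roughly an 80% loss. Check noradrenaline, dopamine and adjacent cortex against shams, then apply your usual lesion criteria.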